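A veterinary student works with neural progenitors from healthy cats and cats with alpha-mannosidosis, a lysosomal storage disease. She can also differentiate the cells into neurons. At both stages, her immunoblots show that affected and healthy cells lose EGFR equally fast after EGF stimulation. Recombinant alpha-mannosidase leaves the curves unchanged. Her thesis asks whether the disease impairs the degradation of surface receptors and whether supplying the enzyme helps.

**1. Her most important step is to test a receptor with a different entry route in the neurons. Why?**

A receptor disappears only after uptake, sorting, delivery and digestion, and receptors differ in how they make that journey. Diseased neurons can handle EGFR normally while failing to degrade the coxsackievirus and adenovirus receptor (CAR), which needs lipid rafts, actin and dynamin for uptake. Enzyme can restore CAR degradation without shifting the EGFR curve. Progenitors may clear both, so neither more EGFR blots nor CAR blots in progenitors alone would settle her question.

**2. How should she run the experiment?**

She should prepare healthy, affected and enzyme-treated affected neurons, with progenitors alongside to assess stage dependence. After confirming that her antibody detects feline CAR, she gives separate wells EGF or recombinant canine adenovirus type 2 fiber knob, a CAR-binding protein, at 200 ng/mL for 15 minutes at 4°C. Ligand-free medium at 37°C then starts uptake in synchrony.

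She harvests at 0, 0.5, 4 and 24 hours for EGFR and at 0, 0.5 and 2 hours for CAR, adjusting dose and timing until healthy neurons show obvious loss. From the immunoblots she calculates:

Percent remaining = 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline).

Co-staining each receptor with LAMP1 checks arrival at lysosomes. Surface labeling and a lysosomal inhibitor control help separate failed uptake from failed digestion, while LC3-II gives a separate, autophagy-related readout.

**3. What may she conclude?**

She must judge disease and treatment effects for each receptor separately. If only CAR persists in affected neurons, she can report a cargo-selective endolysosomal defect, and renewed loss with enzyme indicates rescue. If both clear normally, her conclusion covers those two receptors. The pattern rests on limited evidence from a different human disease, and entry route is an unproven explanation, so she should not assume that cats will show it.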